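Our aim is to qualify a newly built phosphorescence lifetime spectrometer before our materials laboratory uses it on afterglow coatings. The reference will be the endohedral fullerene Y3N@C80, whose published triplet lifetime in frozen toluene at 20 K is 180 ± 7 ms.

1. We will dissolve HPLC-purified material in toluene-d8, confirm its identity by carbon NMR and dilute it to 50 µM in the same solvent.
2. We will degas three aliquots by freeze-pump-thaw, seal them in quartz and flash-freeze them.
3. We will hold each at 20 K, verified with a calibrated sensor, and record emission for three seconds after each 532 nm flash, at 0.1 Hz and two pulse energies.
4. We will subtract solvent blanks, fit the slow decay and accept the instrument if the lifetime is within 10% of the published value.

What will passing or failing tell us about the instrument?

The published 180 ms belongs to Y3N@C80 in a particular frozen matrix, so I am checking whether these samples should have that same lifetime. If they might not, the test cannot separate an instrument error from a sample difference.

The timing looks sound to me. Three seconds covers nearly seventeen lifetimes, and ten seconds between flashes lets the triplets empty. Degassing and sealing deal with oxygen, which can barely move at 20 K anyway. Thermal return to the singlet could shorten the decay in a warm sample, but the verified temperature makes that unlikely. Two pulse energies should expose heating, triplet annihilation or detector saturation, while purification and blanks cover most stray emission.

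What stops me is the solvent. Toluene-d8 is convenient for NMR, but it is carried into the optical samples, whereas I read the reference value as being for ordinary toluene. A triplet decays partly by passing energy into vibrations, and carbon-hydrogen stretches accept that energy more readily than the lower frequency carbon-deuterium ones. I might expect the cage to provide shielding, but the excitation resides largely on the cage itself, which touches the solvent. Since the fullerene has no hydrogen, the solvent supplies the only such stretches nearby.

That coupling need not be strong to matter. The total decay rate is about 5.6 per second, so removing just 0.5 per second would take the lifetime to the upper acceptance limit of 198 ms. I expect any isotope effect to lengthen the decay. I cannot say by how much, but I would not trust it to stay within 10%, especially with about 4% uncertainty already in the reference.

As written, then, a failure on the long side could come from a perfectly good spectrometer. A pass would show that it can record a slow decay, but could conceal an instrument that reads short on a sample that lives longer. Neither result would settle its accuracy.

I would keep toluene-d8 for the NMR portion only and prepare the three optical aliquots from solid in ordinary toluene, leaving the rest unchanged. A pass would then support the instrument's accuracy for decays near 0.2 seconds, and a consistent failure would be good reason to investigate it.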